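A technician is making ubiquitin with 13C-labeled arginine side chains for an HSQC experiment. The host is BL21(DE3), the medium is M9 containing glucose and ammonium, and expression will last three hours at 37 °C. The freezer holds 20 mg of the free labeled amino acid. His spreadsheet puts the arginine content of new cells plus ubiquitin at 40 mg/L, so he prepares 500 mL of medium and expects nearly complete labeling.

Question 1: What does his quick estimate get wrong?

It trusts feedback inhibition to make the calculated supply sufficient. Strong labeling actually takes about twice that concentration, even with glucose and ammonium available.

Question 2: Would half the required dose give half the enrichment?

No, it would give less. The curve is sigmoidal, staying low through roughly 40 mg/L and topping 85% at 80–120 mg/L.

Question 3: What should he change?

He should put all 20 mg into 250 mL. Since findings differ among labs, he should then verify enrichment against an unlabeled sample by HSQC.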